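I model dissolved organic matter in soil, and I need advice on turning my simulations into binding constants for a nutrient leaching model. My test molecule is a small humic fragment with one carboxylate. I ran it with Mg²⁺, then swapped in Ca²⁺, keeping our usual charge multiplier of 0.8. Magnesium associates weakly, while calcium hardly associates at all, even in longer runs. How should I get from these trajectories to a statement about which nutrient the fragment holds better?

Hold off on exporting those constants. At 0.8, calcium's attraction to carboxylate can be underestimated while magnesium's remains reasonable, tilting the comparison by roughly 3 kJ/mol however long you simulate.

Give each metal its own multiplier by matching its standard acetate binding free energy to experiment. Begin near 0.85 for Ca²⁺ and 0.80 for Mg²⁺, applying each to the ligand as well in a neutral box. These starting values are thinly tested, so verify them in your water model. Then rerun the fragment and report its preference beside the acetate baseline.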